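An experiment keeps running while you wait, and what it produces early may be gone when you look. Take gels containing bone precursor cells, mineralized in a dish and placed under mouse skin. You might expect further hardening. Without a bone-inducing protein, though, the mineral can resorb within weeks, possibly because the gel's stored growth factors offer only brief support.

Or take monkey blood cells exposed to inactivated virus. To stain their interferon, you must trap it by blocking secretion. Some species respond so briefly that a late block makes them look unresponsive. In both cases, patience produces a false negative.

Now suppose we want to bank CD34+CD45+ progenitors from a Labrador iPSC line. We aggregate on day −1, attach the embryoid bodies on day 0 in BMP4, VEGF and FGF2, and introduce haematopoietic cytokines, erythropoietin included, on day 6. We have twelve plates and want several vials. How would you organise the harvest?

The progenitors correspond to the mineral and the interferon, and harvesting is our scan or our block. If we wait for a rich crop of floating cells, we get mostly erythroid cells and little to bank. The analogy warns us, but it gives neither the date nor the mechanism, which remains unknown.

The date you simply have to learn. In this system, the double-positive population is strongest on days 6–7, as the first round cells emerge, and can be gone two days later. So don't give the new cytokines several days to work. Stain pilot wells daily from day 5 to day 9, and plan the main harvest for day 7. Sort live, single, double-positive cells and label them primitive-like. For more vials, start more plates.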